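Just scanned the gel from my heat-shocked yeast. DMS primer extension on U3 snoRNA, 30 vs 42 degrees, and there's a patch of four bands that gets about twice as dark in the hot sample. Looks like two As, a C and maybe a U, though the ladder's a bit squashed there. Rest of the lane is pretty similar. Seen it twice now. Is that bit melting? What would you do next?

It could be, and a repeatable local change is worth pursuing, but so far you've shown increased reactivity at most. Losing a protein or pre-rRNA partner would look the same. That's at least as plausible here, because heat shock shuts down ribosome synthesis and U3's 5′ region and hinges pair with pre-rRNA.

First I'd rerun the samples with that patch better resolved, using a longer run or a closer primer, beside dideoxy ladders and no-DMS controls from both temperatures. Remember that stops run one nucleotide short of the modified base. If the patch also darkens without DMS, suspect cleavage or an RT stop. DMS rarely marks U, so that band may be misassigned or a natural stop. If it really is a DMS-dependent U, keep scoring it. It could be a pseudouridine, which may react more readily, but that link is uncertain, so check by CMCT mapping at both temperatures before counting it as evidence of melting.

DMS reacts faster at 42 degrees, although your otherwise similar lanes argue against that explanation. Normalise to several unchanged bands, check that the full-length product stays strong, and get a third replicate.

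Then probe deproteinised, refolded RNA or a U3 transcript at both temperatures. If the same patch opens, and it maps to a stem, melting is a good bet, which a stabilising mutation could test. If it only changes in cells, I'd favour a lost partner. In that case, try stopping ribosome synthesis at 30 degrees with rapamycin. Getting the same patch would suggest you're seeing idle U3.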